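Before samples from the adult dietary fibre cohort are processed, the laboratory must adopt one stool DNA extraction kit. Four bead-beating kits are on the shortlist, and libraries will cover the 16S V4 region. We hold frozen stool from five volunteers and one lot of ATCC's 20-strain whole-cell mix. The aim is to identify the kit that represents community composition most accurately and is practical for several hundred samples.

Compare the kits on two whole-cell mocks from different suppliers, and decide whether each mock is interpretable before ranking anything. Our ATCC mix can return more than 30% *Bacillus* against an expected 6% with otherwise reliable methods, so the closest match to its label need not be the best kit.

1. Buy a second mock, ideally of gut organisms, and extract both at least twice per kit. This separates errors that follow a kit from those that follow a product.
2. Include blanks and aliquots from each volunteer. Keep donors separate, because pooling conceals biological variation.
3. Sequence matching DNA standards to reveal errors downstream of extraction. They cannot distinguish poor extraction from unusual cells.
4. Calculate expected share as (cell fraction × 16S copies) divided by the sum of these products, since reads reflect gene copies. Obtain observed-to-expected ratios and Bray-Curtis dissimilarities by genus, as exact variants can inflate richness. Aim roughly for agreement within 1.5-fold for DNA and threefold for cells.
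5. Trace missing genera before faulting a kit. *Cutibacterium* amplifies poorly with standard V4 primers, and *Salmonella* may be assigned only to family.
6. Compare the two mocks, as this matters most. If all kits severely distort one in the same way and recover the other, report the distorted mock and leave it out of the ranking. Never adjust lysis to fit it, which could bias real samples. Suspect a kit that alone fails both, and inspect shared steps if everything fails.
7. Rank on the interpretable results, blank contamination and practicality. Confirm that kit differences within donors are much smaller than differences between donors, so that biology dominates.

The *Bacillus* excess is unexplained and supported by limited evidence, so check it by qPCR and with another lot where possible. Kits that agree may still share a bias, and approval for stool does not extend to low-biomass specimens.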